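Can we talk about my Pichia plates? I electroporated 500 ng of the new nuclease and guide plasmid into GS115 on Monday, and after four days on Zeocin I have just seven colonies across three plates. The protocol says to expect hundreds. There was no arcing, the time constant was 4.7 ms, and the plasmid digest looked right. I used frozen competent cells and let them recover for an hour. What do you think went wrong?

My best bet is low competence in the frozen cells, compounded by the short recovery. Killing by the nuclease is a close second, since cutting can sharply reduce survival. Your pulse sounds fine.

To separate them, transform the same batch with 500 ng of your plasmid and an equal amount of a guide-free version or proven episomal Zeocin vector, plus a no-DNA control. Add 1 ml of cold 1 M sorbitol immediately after pulsing, then an equal volume of YPD, and recover for two to three hours at 30 °C. Plate everything on YPDS with 100 µg/ml Zeocin, checking that your earlier plates weren't stronger.

If both plasmids give few colonies, make fresh cells at an OD600 of about 1 to 1.5, with a 30 minute lithium acetate and DTT pretreatment. Including these now could save you a week.

If only the control gives hundreds, sequence the whole new plasmid, since a digest can miss a faulty marker or origin. It needs a Pichia replication origin if used uncut. If it is correct, suspect cutting or nuclease toxicity, and add about 1 µg of repair donor, try another guide or use a weaker nuclease promoter. If your nuclease is Pichia-codon-optimised MAD7, which can give few colonies and little editing, compare it with a human-codon version carrying Pichia's Set7 nuclear localisation signal at its C terminus.

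Meanwhile, restreak your seven colonies on Zeocin and genotype them. Survivors of an active nuclease are often edited, so you may already have your strain.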